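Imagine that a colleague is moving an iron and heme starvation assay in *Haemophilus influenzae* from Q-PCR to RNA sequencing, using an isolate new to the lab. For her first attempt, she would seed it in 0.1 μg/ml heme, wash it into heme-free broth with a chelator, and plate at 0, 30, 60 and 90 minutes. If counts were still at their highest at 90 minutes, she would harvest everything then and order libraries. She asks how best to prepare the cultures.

Her counts stop too soon to reveal a decline. Some strains seeded this way already give RNA yields too erratic for Q-PCR at their peak count, and may lose only about a third of their viable cells afterward. Sequencing starts from the same extracts, so she needs a pilot.

She should grow three independent seeds at 0.1 μg/ml heme and three at 2 μg/ml, for two hours at 37°C in brain heart infusion with 10 μg/ml β-NAD. After one wash in phosphate-buffered saline with 0.1% gelatin, she should inoculate about 2 × 10⁷ CFU/ml into heme-free broth containing β-NAD and 150 μM deferoxamine.

Plating should continue every 30 minutes to 150 minutes. At harvest, she should measure yield, spike-in recovery, and *hitA* relative to *gyrA* against a replete control, correcting the extraction first if recovery varies.

If the low seed gives consistent RNA and clear regulation, she should keep it, since extra heme may hide responsive genes. Otherwise, she should make her libraries from the 2 μg/ml seed, which restores viability and consistency in sensitive strains.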